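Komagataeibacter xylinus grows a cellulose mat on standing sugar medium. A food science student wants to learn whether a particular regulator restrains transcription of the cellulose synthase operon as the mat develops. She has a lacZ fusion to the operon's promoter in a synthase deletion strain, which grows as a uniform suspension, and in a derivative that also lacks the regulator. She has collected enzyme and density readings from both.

**1. Can her two strains answer the question?**

No. They show what the regulator does when cellulose synthesis is blocked. A matrix deletion can change a promoter's response to a regulator even though no other regulatory gene has been touched, so putting it in both strains does not guarantee a fair stand-in. A clear effect in suspension could be negligible in a mat. The evidence for this behavior is slight and comes from another organism, so she should test for it without assuming its size or direction.

**2. What should she measure?**

Above all, she needs the same reporter in the wild type and in a regulator mutant that still makes cellulose. She should grow replicates of these beside her existing strains in standing medium, harvest each entire culture including its mat, homogenize it, and see whether aliquots agree.

For even suspensions, Miller units are 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). Cellulose fragments are likely to persist, in which case she should lyse thoroughly and express activity per total protein in the assayed lysate for every strain.

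Within each background, she then divides activity without the regulator by activity with it, and also takes the absolute difference. The regulator-by-synthase interaction in a two-way ANOVA on log activity tests whether the two ratios differ.

**3. How should she interpret the outcome?**

The cellulose-producing pair determines what she can say about mats. Agreement between backgrounds would justify using the convenient strains under these conditions. An effect seen only without the synthase calls for fresh strain constructions to rule out secondary mutations. If it recurs, she should describe it as specific to that background. If the producing pair shows little change although the regulator alters the mat, she should investigate other matrix components with their own deletions and reporters. Needing cellulose does not mean that the mat is regulated through cellulose transcription.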